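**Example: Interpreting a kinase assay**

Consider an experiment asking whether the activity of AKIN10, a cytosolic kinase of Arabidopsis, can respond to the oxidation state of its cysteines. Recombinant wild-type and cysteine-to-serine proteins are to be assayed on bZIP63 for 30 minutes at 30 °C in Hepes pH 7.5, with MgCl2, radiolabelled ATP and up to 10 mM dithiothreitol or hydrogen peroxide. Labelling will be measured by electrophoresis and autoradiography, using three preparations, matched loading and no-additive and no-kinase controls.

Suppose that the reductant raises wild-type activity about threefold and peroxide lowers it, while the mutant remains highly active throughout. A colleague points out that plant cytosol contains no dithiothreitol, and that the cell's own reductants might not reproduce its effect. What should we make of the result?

Start with what the experiment asks: whether the kinase can respond to the oxidation state of its cysteines. Dithiothreitol is a tool for setting that state, and a reduced cysteine is the same thiol whether dithiothreitol, glutathione or thioredoxin produced it. Cellular reductants might act at different rates or reach some cysteines less easily, which would matter if we were claiming that a particular reductant activates AKIN10 threefold in a living plant. The question here does not depend on that.

The colleague's point would change our reading if dithiothreitol were stimulating the assay by some route unrelated to the kinase's cysteines, for example by making bZIP63 a better substrate. The results argue against this. An oxidant pushes activity in the opposite direction, and the mutant, supplied with the same substrate and additives, responds to neither. Because the mutant stays highly active, its indifference cannot be put down to a dead enzyme. Matched loading and three preparations guard against differences in protein amount or one odd batch.

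The pattern also fits together simply. The wild-type protein is partly oxidised as purified, reduction relieves that inhibition, peroxide deepens it, and serine substitution removes the sites at which it occurs.

We should conclude that AKIN10 activity is redox-sensitive in vitro, that oxidation inhibits it, and that this response depends on one or more of the substituted cysteines.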